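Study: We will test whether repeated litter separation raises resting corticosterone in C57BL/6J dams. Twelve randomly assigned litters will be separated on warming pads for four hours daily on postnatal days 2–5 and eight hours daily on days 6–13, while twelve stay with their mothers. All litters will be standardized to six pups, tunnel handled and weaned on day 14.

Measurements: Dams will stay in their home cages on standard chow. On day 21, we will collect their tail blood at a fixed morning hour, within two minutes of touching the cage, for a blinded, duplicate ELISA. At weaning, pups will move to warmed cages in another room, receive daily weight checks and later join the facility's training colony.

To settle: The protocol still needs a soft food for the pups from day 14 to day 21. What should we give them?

At day 14 our pups will have incisors and will be just opening their eyes, but they will have eaten little solid food and cannot be expected to manage hard pellets in a hopper. The separated litters may also be lighter after eight hours a day without nursing. Whatever we offer has to be easy to lap, nutritionally complete and wet enough to supply much of their water.

We would have to be choosier if the food could reach the dams, since a rich or sweet supplement can alter feeding patterns and corticosterone. Here it is first offered after weaning, in another room, while the dams stay on standard chow in their home cages. Neither the food nor its smell has a plausible route to the blood we collect on day 21. An early diet could also affect the pups' later metabolism or stress responses, but we are measuring neither, and they are going to the training colony. We can therefore choose on welfare and convenience alone.

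A plain hydration gel would provide water but too little nourishment. Milk replacer in an open dish can soak and chill small pups, and it sours quickly. A complete diet gel would work, though it has no clear advantage over softened chow, which also accustoms the pups to what they will eat afterwards. The real drawback of mash is that our warmed cages will make it dry out and spoil faster, and frequent replacement deals with that.

We are confident that the choice will not affect the study, and reasonably sure that most pups will take to mash promptly. Day 14 is early enough that a few small ones may struggle on any food, which our daily weighing should pick up.

We will give them the facility's standard chow, soaked in drinking water to a soft mash and offered freely in a shallow dish on the cage floor, alongside their usual pellets and water within reach. We will replace the mash morning and evening, and ask the veterinary staff to see any pup the same day if it looks dehydrated or is still losing weight after the first day.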